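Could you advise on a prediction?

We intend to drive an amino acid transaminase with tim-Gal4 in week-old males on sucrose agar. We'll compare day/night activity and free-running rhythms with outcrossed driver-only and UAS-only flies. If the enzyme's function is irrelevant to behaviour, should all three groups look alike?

Not necessarily. Just one group receives any added material, and material can have effects unconnected with its function. In luminescent assays of delivery particles, even untagged particles can give light, which a buffer blank misses and the tag gets credited with.

Your parents are that blank, since neither makes a Gal4-driven protein. You could mistake a generic response for transaminase biology.

Unrelated proteins expressed with tim-Gal4 can displace the day/night balance while period and rhythm strength hold steady. I can't predict the direction or size in your flies. Measure both by recording matched UAS-lacZ and UAS-luciferase crosses alongside yours, with all parental lines and about 32 males each. Attribute a shift to the transaminase only if it stands apart from both proteins and its parents.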